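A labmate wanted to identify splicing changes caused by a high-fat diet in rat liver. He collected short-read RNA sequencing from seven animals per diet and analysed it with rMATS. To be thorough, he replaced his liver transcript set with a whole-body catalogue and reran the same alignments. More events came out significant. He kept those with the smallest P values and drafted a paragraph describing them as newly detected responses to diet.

The paragraph is premature. The catalogue gives rMATS event templates from isoforms that liver never makes, so the added calls may mix real responses with absent structures. Even tiny P values cannot establish that both paths exist. He should match the runs by coordinates to identify the additions, then verify each path separately. Without long reads or independent liver evidence, he should pool the diets and require split reads at every defining junction, including both sides of an included exon. Supported additions should stay, with RT-PCR for the important ones, since this check is itself unvalidated.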